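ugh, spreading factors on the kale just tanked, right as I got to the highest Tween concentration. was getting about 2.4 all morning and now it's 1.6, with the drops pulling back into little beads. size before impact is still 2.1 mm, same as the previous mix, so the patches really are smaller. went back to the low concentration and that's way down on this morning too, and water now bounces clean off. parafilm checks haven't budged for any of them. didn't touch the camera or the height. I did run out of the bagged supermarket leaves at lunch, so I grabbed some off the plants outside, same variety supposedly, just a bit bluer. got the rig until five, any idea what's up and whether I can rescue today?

It's almost certainly the leaves. That blue is wax bloom, which is very water repellent and gets rubbed off by washing and bagging. Your steady Parafilm checks clear the solutions and rig.

To confirm, gently wipe half an outdoor leaf with damp tissue, let it dry and drop water on both halves. It should stick on the wiped side and bounce off the other.

You can rescue today. If there's a shop nearby, get the same bagged kale and run the top concentration, plus water and the low one to check they match this morning. Otherwise, rerun the series on outdoor leaves, handling only the edges and cutting replicates before concentrations.

Keep the two leaf sources separate in the analysis. The outdoor set is probably closer to real spraying anyway.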